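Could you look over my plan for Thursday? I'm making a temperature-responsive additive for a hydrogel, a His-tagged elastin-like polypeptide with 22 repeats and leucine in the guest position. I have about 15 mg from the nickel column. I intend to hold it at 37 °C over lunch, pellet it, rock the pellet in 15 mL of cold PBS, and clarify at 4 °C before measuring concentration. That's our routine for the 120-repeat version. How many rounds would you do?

Aim for one round, since the column has done much of the cleanup, and drop the lunchtime incubation. Unlike your long version, a leucine chain this short may not come apart even well below the temperature where it assembled. At your planned 1 mg/mL, rocking could leave product to be thrown out during clarification.

Dilute to about 45 mL beforehand, which puts you under the approximate 0.4 mg/mL trouble point. Heat just until it aggregates, centrifuge straight away, and bury the tube in ice. Even the bench can be too warm.

Take up the pellet in another 45 mL of ice-cold PBS. Before clarifying, sonicate in an iced bath for half an hour, topping up the ice. Don't count on dilution alone to clear precipitate.

Experience elsewhere is mixed and these numbers are only starting points, so rehearse with a small portion and run its cold pellet beside its supernatant on a gel. If your band is in the pellet, add cold buffer and sonicate longer. Sonicate concentrated stocks again after thawing.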